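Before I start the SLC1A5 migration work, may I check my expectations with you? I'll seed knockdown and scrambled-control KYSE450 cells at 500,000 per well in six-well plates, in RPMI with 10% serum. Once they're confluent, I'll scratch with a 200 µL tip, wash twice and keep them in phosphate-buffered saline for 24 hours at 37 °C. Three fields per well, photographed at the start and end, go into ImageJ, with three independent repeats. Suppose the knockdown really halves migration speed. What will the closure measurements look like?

The obvious expectation is that the knockdown closes about half as much of the gap. If the controls closed 60% in 24 hours, you would see roughly 30%, provided the control wounds had not already shut.

But that assumes healthy cells throughout, so I wonder about a day without serum. By itself, that would not trouble me much. Confluent carcinoma cells generally tolerate 24 hours in serum-free or low-serum medium, and it helps limit proliferation.

Your cells would be in PBS, though, which takes away much more than serum. There is no glucose or glutamine to fuel movement, and there are no other amino acids. Ordinary PBS also lacks the calcium and magnesium that cadherins and integrins need. I would expect cells to loosen and round up within the first hour or so, with extensive detachment and death by the next day. PBS containing calcium and magnesium would delay the lifting, but the cells would still starve.

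Could the comparison survive because both groups get the same treatment? I don't think so, because the controls will stop migrating too, leaving no movement to halve. Any remaining difference could reflect how the knockdown affects attachment or survival, and ImageJ would score lost cells as open wound.

Keep PBS for the two washes, then add RPMI with 0–1% serum and its usual glutamine, and check that the monolayer behind the edge stays intact. Under those conditions, roughly half the closure is a fair expectation. With 24 hours in PBS, you will see little or no closure in either group, probably with widening gaps or edges too ragged to measure, even though the knockdown's effect is real.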